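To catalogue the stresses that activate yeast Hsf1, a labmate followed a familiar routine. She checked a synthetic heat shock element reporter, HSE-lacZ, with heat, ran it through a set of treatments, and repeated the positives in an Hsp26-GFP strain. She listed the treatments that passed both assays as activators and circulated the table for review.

Her table may omit real activators. Strongly heat-inducible reporters can have opposite gaps, with HSE-lacZ sensing peroxide but scarcely starvation, and tagged Hsp26 or Btn2 sensing starvation but scarcely peroxide. Her two rounds could thus remove one stress each. Not every lab sees this pattern, so she should test it directly.

She needs HSE-lacZ, Hsp26-GFP and Btn2-GFP in separate strains of one background, each exposed to every treatment, including those she rejected. Cultures should stay at OD600 0.2-0.8, with several doses and times and identically handled mocks. After normalizing lacZ activity to total protein and GFP bands to actin, she should divide each treated value by its mock.

Most importantly, a reproducible rise in any one reporter should count as a candidate and qualify that reporter for that stress. Confirmation should come from losing the response when that promoter's HSEs are mutated, since native genes also answer to factors such as Msn2. Treatments that move nothing should be labeled "activation not detected."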